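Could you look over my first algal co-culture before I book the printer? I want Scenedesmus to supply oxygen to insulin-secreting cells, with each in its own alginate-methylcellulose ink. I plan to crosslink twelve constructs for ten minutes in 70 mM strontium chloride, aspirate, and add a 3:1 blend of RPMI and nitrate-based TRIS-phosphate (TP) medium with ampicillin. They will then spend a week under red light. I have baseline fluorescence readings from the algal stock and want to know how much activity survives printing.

What catches my eye is that your algae go directly from strontium into a medium that is mostly RPMI. That transfer can kill Scenedesmus over several days despite a sensible medium recipe. The prints would look fine at first, and you might end up blaming the printer.

Have plain nitrate-based TP ready in the hood. As soon as you aspirate the strontium, cover every construct completely with it, wait five minutes, and only then switch to your blend. Expect photosynthetic yield to approach that of algae kept in TP within four to seven days. A brief rinse gives little of this benefit. Nobody knows why the soak works, so don't assume that plain buffer would do.

Divide your twelve constructs among soaked co-cultures, unsoaked co-cultures and algae-only prints kept in TP. On days one, four and seven, record steady fluorescence in the light (F) and the saturating-pulse maximum (Fm′), and calculate the yield as (Fm′ − F)/Fm′. Stain the mammalian cells for viability in both co-culture groups. These controls matter because the protection is established for only one strain.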